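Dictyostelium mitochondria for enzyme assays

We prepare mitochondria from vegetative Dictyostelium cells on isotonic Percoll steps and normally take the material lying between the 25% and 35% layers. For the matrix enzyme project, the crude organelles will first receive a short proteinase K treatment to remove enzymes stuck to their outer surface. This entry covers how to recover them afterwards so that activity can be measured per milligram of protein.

A hurried harvest at 25%/35% could report poor yield and low specific activity while most of the mitochondria remain in the tube. Brief digestion can make intact mitochondria band denser, probably by detaching buoyant scraps of other organelles. The move to 35%/50% is known from one Acanthamoeba strain and its mechanism is unproven, so establish whether Dictyostelium follows it.

1. Combine equal volumes of stock Percoll and double-strength buffer to give 50% in 0.28 M sucrose. Dilute with isotonic buffer for the lighter steps, which avoids osmotic damage.
2. Pour two gradients, each with 2 mL of 50%, 2 mL of 35% and 4 mL of 25%. The bottom layer catches mitochondria that pass through the 35%.
3. Wash out protease inhibitors, which could block digestion. Leave one portion untreated to mark the original position.
4. Digest the remainder for 10 minutes at room temperature. Use a dose titrated to cut surface proteins while sparing intermembrane-space proteins, whose survival shows that the outer membrane is sealed.
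5. Chill and add PMSF to 0.5 mM to stop the enzyme. Add two volumes of cold buffer with inhibitors, pellet at 12,000 g for 6 minutes and resuspend gently.
6. Run both portions at about 42,000 g for 60 minutes at 4 °C in swinging buckets, so that their positions are directly comparable.
7. **Look for the digested mitochondria at 35%/50%, and save both interfaces from both tubes.** Draw about 2 mL per interface through the wall with a needle to avoid lighter material.
8. Add 12 mL of isotonic buffer to each fraction to dilute the Percoll, then pellet at 15,000 g for 10 minutes.
9. Choose the fraction by mitochondrial and contaminant markers, and confirm integrity by protease protection or electron microscopy. Depth alone establishes neither purity nor damage. In micrographs, purity is mitochondrial area divided by total cellular material area.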